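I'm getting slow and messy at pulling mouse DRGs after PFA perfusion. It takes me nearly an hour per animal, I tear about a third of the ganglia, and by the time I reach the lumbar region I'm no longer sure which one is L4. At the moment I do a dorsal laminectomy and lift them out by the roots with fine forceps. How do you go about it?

I'd switch to splitting the column lengthwise, and identify the levels before removing anything. Pulling on the roots is probably causing the tears, because the ganglion is still anchored by its spinal nerve and dura.

1. Remove the column with the last ribs and the top of the pelvis attached, and trim off the muscle. If perfusion was patchy, postfix for 1 to 2 hours in 4% PFA, then move it to cold PBS.
2. Mark the levels now. The last rib belongs to T13, each lumbar ganglion exits below its own vertebra, and the iliac crests lie around L5 to L6. Put a pin or ink mark at L4.
3. Cut along the dorsal and ventral midlines with fine scissors, keeping strictly central. Pin the halves canal side up in a Sylgard dish under PBS and a dissecting scope.
4. Ease out the cord, snipping roots rather than dragging them. Peel back the dura carefully, since ganglia can come away with it.
5. Take the lumbar ganglia first. Nibble away any overhanging bone, hold a root stump, cut the spinal nerve beyond the ganglion with spring scissors, and lift only once it is free. Never grip the ganglion itself.
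6. Put each into a prelabeled well of PBS. Leaving a millimeter or two of nerve gives you a handle for embedding.

Mice can have five or six lumbar vertebrae, so confirm your count in the first few by tracing the sciatic nerve back. Its main contributions are usually L3 and L4, with a smaller one from L5.

If you need the cord intact with roots attached, keep the laminectomy, but open the foramina and cut each nerve before lifting. If ganglia still tear, decalcify the segment in EDTA for several days and section them in place.

Check your forceps for bent tips, and practice on spare carcasses. Around 15 to 20 minutes for the lumbar set is a reasonable target.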